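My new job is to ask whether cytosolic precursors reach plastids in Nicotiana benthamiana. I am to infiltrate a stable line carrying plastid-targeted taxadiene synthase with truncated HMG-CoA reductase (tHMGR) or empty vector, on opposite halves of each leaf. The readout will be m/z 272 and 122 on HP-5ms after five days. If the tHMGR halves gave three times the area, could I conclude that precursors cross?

Differences between plants would be the obvious objection, but pairing within leaves answers it. More troubling is that the whole inference rests on one spot in a separation having one occupant. If my intervention moves a second substance there, I will just see more of the first. Plasmid gels do this: opening a circular plasmid with an enzyme can drop it onto a linear one's band, and the two are read as one.

My intervention feeds cytosolic metabolism, whose products need never enter a plastid to reach my extract. I could end up claiming transport on the strength of something that the synthase never made.

There is such a product in this plant. HMGR, and tHMGR much more so, raises a native compound that elutes just before taxadiene and also gives m/z 272, 257, 122 and 107. A tripled area alone would therefore say nothing about exchange. I need wild-type plants given tHMGR and empty vector, because every leaf of my line contains the synthase. I will acquire full scans, inspect the leading edge for 218, 203, 175 and 147, and change the programme until mixed booster-only and synthase-only extracts resolve. I will consider exchange only if the separated peak grows, matches taxadiene's full spectrum and is missing from wild type.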